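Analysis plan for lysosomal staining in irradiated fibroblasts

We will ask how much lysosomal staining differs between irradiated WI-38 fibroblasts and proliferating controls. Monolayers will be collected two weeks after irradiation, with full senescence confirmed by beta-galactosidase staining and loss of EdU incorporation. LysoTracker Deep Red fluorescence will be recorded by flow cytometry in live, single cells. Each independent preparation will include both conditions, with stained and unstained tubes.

The usual first choice is to compare median fluorescence and interpret an increase as lysosomal expansion, and that will be our primary analysis.

Expecting an increase is misleading when Deep Red is summed over LNCaP spheroids after 2 days of drug treatment, or VCaP after 4. Those totals depend partly on spheroid size and generally decline with ATP. Our values will come from single viable cells that are already senescent, so differences in cell number will not enter the intensity measurement. No calibration against ATP is needed.

Staining conditions and detector settings will be fixed within each preparation. We will remove debris, doublets and dead cells while retaining the enlarged senescent population. For each condition, the unstained median will be subtracted from the stained median to account for autofluorescence.

We will calculate the irradiated-to-control ratio for each preparation and report the geometric mean with a 95% confidence interval, treating preparations as the replicates. If the interval lies above one, we will conclude that the senescent cells have an expanded acidic compartment.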